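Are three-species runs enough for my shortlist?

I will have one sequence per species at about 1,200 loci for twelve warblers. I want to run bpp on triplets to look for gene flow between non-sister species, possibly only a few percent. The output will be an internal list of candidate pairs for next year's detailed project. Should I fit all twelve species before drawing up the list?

**Best answer:** No, triplets suit this job.

The time to worry is when someone wants to conclude, from one sequence per species, that weak introgression really occurred. For one such event in Drosophila protein-coding data, the decisive answer changes with the species included and the other gene flow modelled. Anyone making that sort of claim should vary both, include the entire clade, and leave the event unresolved if the answers clash.

Your output, though, is a list of candidates for later investigation. No conclusion about warbler history rests on it, so there is no final verdict to be overturned. Triplets are fast, whereas a clade of your size can take several days per run.

For each non-sister pair of interest, choose a suitable relative and fit the proposed event. Keep your priors consistent, check that the chains converge, and calculate the Bayes factor for gene flow. Record the triplet and direction alongside each result. Then put the supported pairs on your candidate list and hand it to next year's project.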